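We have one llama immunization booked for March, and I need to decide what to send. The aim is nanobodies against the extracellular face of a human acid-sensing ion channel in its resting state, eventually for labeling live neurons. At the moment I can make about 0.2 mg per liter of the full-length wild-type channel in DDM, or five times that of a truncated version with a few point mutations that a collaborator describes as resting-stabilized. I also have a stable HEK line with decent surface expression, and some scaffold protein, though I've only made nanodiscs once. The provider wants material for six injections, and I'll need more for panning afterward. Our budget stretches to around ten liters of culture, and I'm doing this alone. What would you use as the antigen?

I'd send wild type in proteoliposomes at pH 8 with 2 mM calcium, where it should already be mostly resting. Ten liters gives about 2 mg, covering six 50 to 100 µg injections, reconstitution losses and panning. Request a mild adjuvant without emulsification.

Stabilizing mutations can trap an unintended state, so ask your collaborator for a structural comparison with resting wild type. A nonconducting mutant could be desensitized or stuck in an intermediate, and you only have one immunization.

- If the truncated channel matches, runs as a clean trimer and its mutations spare the exposed extracellular surface, you can send it instead. Seven liters gives about 7 mg. Use the other three for wild type to pan on.
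- If purification falters, immunize with your HEK line, accepting more background.

Save nanodiscs for panning. Include rounds on your stable line at pH 7.4 to 8, depleting on parental HEK cells first, to select extracellular binders suited to live labeling.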